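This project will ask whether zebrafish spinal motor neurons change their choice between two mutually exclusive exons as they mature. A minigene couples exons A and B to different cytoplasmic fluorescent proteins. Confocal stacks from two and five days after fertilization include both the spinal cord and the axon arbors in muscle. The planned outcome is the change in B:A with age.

Ages will be compared soma with soma and terminal with terminal, since pooling could make arbor growth resemble a splicing change. In fly motor neurons, terminals can favor the dominant exon more strongly. Whether fish behave similarly is uncertain, so tests will be two-sided, with fish as replicates.

We will add a reciprocal-color construct. For each age and compartment, calibrated B:A will be the square root of the product of both constructs' B/A signals. We will also calculate log2(terminal ratio/somatic ratio) per construct, reading matching signs as exon-linked and opposing signs as color-linked.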